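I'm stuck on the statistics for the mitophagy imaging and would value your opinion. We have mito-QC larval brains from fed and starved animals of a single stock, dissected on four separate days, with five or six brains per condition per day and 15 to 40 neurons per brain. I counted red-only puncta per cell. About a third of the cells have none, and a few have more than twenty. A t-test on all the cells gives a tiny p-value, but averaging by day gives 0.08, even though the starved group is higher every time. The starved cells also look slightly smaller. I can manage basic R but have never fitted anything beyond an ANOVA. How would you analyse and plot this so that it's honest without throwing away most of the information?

I'd fit a negative binomial mixed model, which handles skewed counts and recognises that cells from one brain aren't independent, as your t-test assumed. With glmmTMB loaded and unique brain IDs, use:

`glmmTMB(puncta ~ condition + (1|day) + (1|day:condition) + (1|brain), family = nbinom2, data = d)`

Exponentiate the condition coefficient and its confidence limits to report a fold change. Refit with `offset(log(area))` to see whether puncta density agrees, since starvation may shrink cells. Check residuals with DHARMa, though those zeros probably need no special treatment.

Plot cells faintly, brain means as larger dots coloured by day, and lines joining each day's means.

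A simpler alternative is ANOVA on brain means with day as a block, provided larvae were treated independently. If each group shared a vial, you have four true replicates, so trust the paired comparison of log day means over an optimistic model p-value.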